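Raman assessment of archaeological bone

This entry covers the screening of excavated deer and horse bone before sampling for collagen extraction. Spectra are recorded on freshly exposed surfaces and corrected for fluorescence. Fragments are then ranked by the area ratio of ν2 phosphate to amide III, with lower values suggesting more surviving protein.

1. Isolate 375–500 cm⁻¹, levelling it if necessary between 370–378 and 495–505 cm⁻¹. Never anchor at 380–410 cm⁻¹, because surviving matrix forms a shoulder there and the line would remove phosphate.
2. Model the batch mean with one organic Gaussian at 388–397 cm⁻¹ and four phosphate Gaussians begun at 420, 430, 450 and 460 cm⁻¹. Require non-negative heights and bounded widths so that the shoulder stays separate.
3. Refit each spectrum with nearly fixed centres and widths, which keeps fragments comparable.
4. Total only the phosphate areas, using 1.0645 × height × full width at half maximum. Simple integration would credit protein to the mineral. Omit the organic curve for collagen-free fragments.
5. Verify featureless residuals, a total insensitive to starting guesses, and an organic area that tracks amide III. These checks matter because evidence for the procedure is slight and may not transfer to buried bone.
6. Note the ν1 width, because burial can increase crystallinity and so reduce relative ν2 area.
7. If noise defeats fitting, integrate 410–460 cm⁻¹ on the same baseline and flag the value as including some matrix.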